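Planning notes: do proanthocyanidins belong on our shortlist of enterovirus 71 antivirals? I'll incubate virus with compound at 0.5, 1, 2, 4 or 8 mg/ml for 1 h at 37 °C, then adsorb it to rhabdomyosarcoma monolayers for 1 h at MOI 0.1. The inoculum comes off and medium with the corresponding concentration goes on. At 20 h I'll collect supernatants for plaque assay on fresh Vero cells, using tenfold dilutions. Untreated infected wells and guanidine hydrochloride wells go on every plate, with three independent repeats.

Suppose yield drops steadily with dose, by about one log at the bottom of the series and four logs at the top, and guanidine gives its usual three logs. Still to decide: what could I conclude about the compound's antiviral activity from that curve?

A yield assay measures how much infectious virus the cells make, so it falls whether a compound inhibits the virus or damages the cells. Proanthocyanidins are tannins, which bind and precipitate proteins and interact with membranes. In culture they commonly become toxic at roughly tens to hundreds of µg/ml, depending on the preparation and serum content.

Could I simply be poisoning the monolayer? For that to be negligible, the cells would have to tolerate 500 to 8,000 µg/ml for about 20 h. Even my lowest dose is in or above the range where I'd expect harm, and the highest is sixteen times that. Increasing damage would give just this steady fall in yield. Guanidine shows that the assay detects inhibition, but neither it nor the untreated wells tell me whether cells survive the tannin. Titrating on fresh Vero cells doesn't help, because the loss has already happened in the producer cells.

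So I could conclude that treatment lowers recovered infectious virus, but not that the compound is a selective antiviral. It may also bind and inactivate virions during the preincubation, but this curve can't separate that from toxicity, which probably contributes substantially.

Before running it, I'll expose uninfected rhabdomyosarcoma cells to the same doses, medium and timing, extending the series down to about 1 µg/ml. I'll inspect the monolayers and count viable cells after washing, since polyphenols can reduce tetrazolium dyes directly and make dying cultures look healthy. Then I'll measure yield at doses that leave viability above roughly 90%, and compare the CC50 with the EC50. To test direct inactivation, I'll treat virus alone and dilute the compound to an inactive level before titrating.

Proanthocyanidins go on the shortlist only if yield falls well below the toxic range, ideally with a selectivity index of ten or more.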